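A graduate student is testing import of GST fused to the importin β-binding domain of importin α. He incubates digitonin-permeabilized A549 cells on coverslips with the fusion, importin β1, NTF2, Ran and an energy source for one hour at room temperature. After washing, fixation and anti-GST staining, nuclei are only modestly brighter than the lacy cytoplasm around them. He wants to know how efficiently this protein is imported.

Repeat the reaction with 0.01% Triton X-100 in the mix before judging efficiency.

**Question 1: What does this addition correct?**

The lacy pattern may be fusion protein caught on leftover cytoplasmic structures. Ordinary washes leave it behind, and it inflates the denominator of the nuclear-to-cytoplasmic ratio. A little Triton discourages that binding while allowing nuclei to fill.

**Question 2: Would 0.1% BSA be a more prudent choice?**

It might leave the problem unsolved. Even 1% BSA, the reasonable second choice, appears to clear background a little less well. Nor should he presume leakage, since the 0.25% Triton used to open nuclei is 25 times more concentrated.

**Question 3: Which controls make the new ratio believable?**

The benefit has not been quantified, so he should process no-blocker, 1% BSA and Triton coverslips together. After the hour, detergent-free staining for PARP should leave nuclei blank, except in a 0.25% Triton control. A dextran matching the fusion's size should stay outside, and withholding receptor or energy should prevent accumulation. Leaky nuclei call for less Triton or for BSA.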